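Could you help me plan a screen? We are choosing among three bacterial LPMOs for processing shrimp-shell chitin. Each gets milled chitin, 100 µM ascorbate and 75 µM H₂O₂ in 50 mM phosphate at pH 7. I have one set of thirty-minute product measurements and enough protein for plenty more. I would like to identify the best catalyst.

Most people would rank the endpoints, but that may rank phosphate tolerance. Phosphate can accelerate inactivation and slow copper reduction about tenfold, although the latter costs product only when re-reduction limits turnover. Evidence is sparse and your enzymes may be unaffected, so test each.

Record full curves in phosphate and matched MOPS. Compare initial slopes and total turnover separately. Add enzyme at plateaus with peroxide remaining, since a restart indicates inactivation. Then lower ascorbate and chitin independently. A widening buffer gap suggests limiting reduction. Rank within your intended process buffer.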